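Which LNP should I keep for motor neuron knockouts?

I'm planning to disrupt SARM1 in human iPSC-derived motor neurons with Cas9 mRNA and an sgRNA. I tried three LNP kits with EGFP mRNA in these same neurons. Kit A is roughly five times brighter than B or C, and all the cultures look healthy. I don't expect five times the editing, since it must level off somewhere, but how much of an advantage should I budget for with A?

You can't assume any advantage. Leveling off would only shrink A's lead, but changing cargo can reverse it. EGFP is one short message, whereas editing needs a long message and a small guide active together, and a kit may deliver these quite differently. Data are too sparse to say how often the order flips.

Load all three kits with Cas9 mRNA and the same modified SARM1 guide. Treat triplicate wells at two matched RNA doses, sequence after about two weeks, and choose by mean indel fraction and viability.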